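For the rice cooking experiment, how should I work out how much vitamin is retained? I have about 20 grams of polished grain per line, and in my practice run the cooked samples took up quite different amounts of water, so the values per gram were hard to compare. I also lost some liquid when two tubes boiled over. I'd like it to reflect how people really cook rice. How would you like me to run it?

Compare the total vitamin in each portion before and after cooking, which takes water uptake out of the calculation. Percent true retention is 100 × (cooked concentration × cooked weight) / (raw concentration × raw weight), with both concentrations per gram as weighed.

For each line, I'd cook four separate 2 g portions and keep three raw, leaving 6 g spare. Use the absorption method, with about 4 ml of water in loosely capped, preweighed 50 ml tubes. Stand them in a boiling bath or steamer for 20 to 25 minutes, then rest them for ten. The headspace and indirect heat should prevent boiling over, but repeat any that spill, since the liquid can carry vitamin away. Settle the water and timing on shop rice first, then keep them fixed.

Cool on ice, dry and weigh each tube, and extract the whole portion or freeze it at −80 °C. Keep samples out of the light, and assay raw and cooked together, with a spike recovery for each because cooking changes extractability.

If your intended consumers rinse their rice, include a standard rinse before cooking. If they boil and drain it, use the spare grain with ten volumes of water and assay the drained liquid too, to separate leaching from destruction. Report micrograms per serving alongside retention, since that's what people actually eat.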